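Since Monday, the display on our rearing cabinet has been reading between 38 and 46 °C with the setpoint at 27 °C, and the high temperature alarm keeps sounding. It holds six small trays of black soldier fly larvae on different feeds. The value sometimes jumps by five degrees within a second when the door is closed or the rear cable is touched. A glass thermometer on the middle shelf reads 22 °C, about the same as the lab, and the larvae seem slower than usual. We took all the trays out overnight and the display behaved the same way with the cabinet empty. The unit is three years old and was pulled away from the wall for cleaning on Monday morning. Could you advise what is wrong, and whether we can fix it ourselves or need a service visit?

The temperature sensor's cable or connector was almost certainly loosened or damaged when the cabinet was moved. Real temperatures cannot jump that quickly. The false high reading keeps the heater off, explaining the 22 °C and sluggish larvae.

Unplug the cabinet, reseat any accessible sensor connector and inspect the cable for pinching. Restart and gently wiggle it. If the display stays steady and matches your thermometer, confirm it holds 27 °C overnight before returning the trays.

If it still jumps, replace the probe with the same type. Book service if that fails, or if the repair involves mains wiring or a damaged power cord.

Meanwhile, keep all six trays together somewhere near 27 °C, and record the cool spell, since it will delay development.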